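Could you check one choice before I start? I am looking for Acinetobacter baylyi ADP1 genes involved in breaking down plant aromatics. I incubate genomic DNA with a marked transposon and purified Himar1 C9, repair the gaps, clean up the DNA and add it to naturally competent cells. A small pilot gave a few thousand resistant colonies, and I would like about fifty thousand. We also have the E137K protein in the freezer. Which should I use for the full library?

Stay with C9. E137K becomes useful when cells must carry the transposase gene and transposon on a replicating plasmid, and C9 transformants fail or dwindle before induction. Your enzyme acts in a tube, so no donor has to survive passage, and greater activity helps you obtain more insertions.

Scale up to about twenty times the pilot, using independent reactions under the same conditions. Repair, transform and select as before, then pool the colonies. Sequence the chromosomal junctions deeply, and add batches until the number of unique sites levels off.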